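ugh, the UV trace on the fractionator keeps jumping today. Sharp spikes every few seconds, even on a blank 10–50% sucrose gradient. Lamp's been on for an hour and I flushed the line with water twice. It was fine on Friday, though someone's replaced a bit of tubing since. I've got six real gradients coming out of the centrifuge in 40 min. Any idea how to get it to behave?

My bet is air bubbles in the flow cell, drawn in at the replaced tubing. Run water and watch that section: bubbles appearing after a joint locate the leak.

- Reseat both ends of the new tubing, recutting them square and checking that the bore matches the fittings. Flush with 70% ethanol if your system tolerates it, tapping the cell gently, then rinse with degassed water. Prime with bubble-free chase solution if you use it.
- If there are no bubbles and the spikes speed up with the flow rate, suspect pump pulsation. If the new piece is in a peristaltic pump, check its size and clamp tension, or refit the original type.
- If the spikes continue with the pump off and the cell full and bubble-free, suspect the electronics or lamp. Reseat the detector cables and switch off nearby equipment.

Stopping the pump for 30 seconds is the quickest way to separate the last cause from the others. Confirm the fix on a blank before loading a sample.

Your gradients will keep for an hour or two upright and undisturbed at 4°C. If it still misbehaves, collect anyway, since narrow spikes often leave the peaks readable. Failing that, pipette equal fractions of about 500 µL from the top and read A260 against matching blank fractions.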